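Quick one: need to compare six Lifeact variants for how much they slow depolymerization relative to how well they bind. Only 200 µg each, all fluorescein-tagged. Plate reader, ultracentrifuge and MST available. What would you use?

I'd measure binding by cosedimentation and depolymerization by pyrene actin dilution in the plate reader, then compare the variants at equal filament occupancy. At roughly 2.3 kDa, 200 µg is about 85 nmol, which is plenty for both.

1. Make stocks of around 500 µM and check them by fluorescein absorbance in an aliquot diluted at pH 9. Run both assays at the same temperature in the same F-buffer, such as 10 mM HEPES pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 1 mM DTT.

2. Mix 100 nM peptide with 0 to 30 µM F-actin in 50 to 100 µl. Incubate for 30 minutes, spin at 100,000 g for 30 minutes, and fit the loss of supernatant fluorescence for Kd. Leave out phalloidin, which competes with Lifeact.

3. Dilute 5 µM F-actin, 30 to 50% pyrene labelled, to 50 to 100 nM in buffer containing peptide at 0, 0.3, 1, 3 and 10 times its Kd. Read immediately at 365 nm excitation and 407 nm emission. Triplicate 100 µl wells use about 9 nmol for a Kd of 2 µM, but trim the top concentration for weak binders.

4. Plot initial rate, relative to the control, against occupancy, estimated as [peptide]/(Kd + [peptide]). Variants on a common curve differ only in affinity, while one below it may stabilize more per bound peptide.

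5. Before concluding that, check each variant's occupancy, since an apparent Kd may not carry over to dilute actin. Filaments fall apart at 100 nM, so pellet 200 µl of 1 µM pyrene actin with the same peptide series and measure peptide per pelleted actin, subtracting no-actin blanks. If that disagrees with the prediction after allowing for depletion, use the new curve and treat occupancy as approximate.

Fluorescein can attenuate the pyrene signal, so normalize each trace using a fully depolymerized control with the same peptide concentration. Use one filament stock and wide-bore tips, because shearing creates ends and speeds depolymerization.

If your reader has polarization optics, anisotropy is a quicker way to run the binding titration. I'd reserve MST for G-actin binding, since filaments tend to give irregular traces.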